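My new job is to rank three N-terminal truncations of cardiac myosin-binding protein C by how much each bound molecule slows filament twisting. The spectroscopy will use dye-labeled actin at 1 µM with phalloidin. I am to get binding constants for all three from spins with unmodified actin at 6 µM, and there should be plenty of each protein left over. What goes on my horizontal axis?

I need molecules bound per protomer in the cuvette, and those constants may not give it. This protein's C0–C1 fragment binds dilute, labeled, stabilized actin at roughly half the extrapolated level, yet C0–C2 behaves as predicted over its effective range. Checking one truncation therefore won't clear the others. I'll pellet all three across the whole titration, copying the cuvette's actin concentration, dye, phalloidin, buffer and temperature, with larger volumes to keep the pellets measurable. The bound fragment per pelleted actin will be my axis.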